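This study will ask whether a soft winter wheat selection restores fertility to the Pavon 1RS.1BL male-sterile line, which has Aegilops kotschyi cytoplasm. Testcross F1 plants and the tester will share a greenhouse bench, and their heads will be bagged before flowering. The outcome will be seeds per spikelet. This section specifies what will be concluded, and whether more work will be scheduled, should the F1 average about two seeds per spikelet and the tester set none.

For each plant, we will divide the total seeds on bagged heads by the total spikelets on those heads. We will then report the mean and spread across plants. Empty heads on the tester will confirm that sterility is expressed on this bench and that the bags exclude stray pollen.

An additional generation would be warranted if the F1 were close to sterile. In this system such an F1 can come from a parent whose 1B restores after backcrossing to the maintainer, so a negative testcross cannot establish that the restorer is missing. The outcome considered here is positive. Two seeds per spikelet, although only about two thirds of complete set, is what one copy of Rf(multi) normally delivers. Restoration will have been observed directly, leaving nothing hidden for a backcross to uncover.

The conclusion will name the female used, and any hybrid proposed with another female will receive its own testcross. Given the stated outcome, we will record the selection as restoring the Pavon tester and close the study at the F1.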